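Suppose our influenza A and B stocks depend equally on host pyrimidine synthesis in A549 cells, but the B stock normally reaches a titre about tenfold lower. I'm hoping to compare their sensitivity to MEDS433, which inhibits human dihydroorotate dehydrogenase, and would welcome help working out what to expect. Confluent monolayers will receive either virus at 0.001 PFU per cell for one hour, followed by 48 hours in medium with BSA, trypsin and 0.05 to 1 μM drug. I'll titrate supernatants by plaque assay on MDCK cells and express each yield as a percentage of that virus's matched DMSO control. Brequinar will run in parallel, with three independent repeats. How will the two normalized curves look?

Normalizing each virus to its own DMSO control removes a constant difference in yield. If a given dose leaves a tenth of the output, a fall from 10⁶ to 10⁵ PFU/mL and a fall from 10⁵ to 10⁴ both plot as 10%. The lower B titre therefore does not itself imply greater sensitivity.

Host toxicity deserves consideration, since 48 hours of pyrimidine depletion could lower yield by damaging cells. To explain a tenfold or hundredfold fall, however, that damage would have to be extensive. Confluent, serum-free monolayers divide slowly and need relatively little new nucleotide, whereas replicating influenza needs a large supply quickly. Substantial killing at 1 μM or below is therefore unlikely, and modest damage would affect both viruses. An uninfected viability plate in the same medium would document this.

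Growth kinetics could also matter. At 0.001 PFU per cell, inhibition compounds over several cycles, and a control that plateaus early lets treated cultures catch up. A large separation would require the viruses to be in quite different growth phases at harvest, which a tenfold titre difference does not establish. A modest shift is more plausible. B will also reach the plaque detection limit sooner, but even an illustrative control of 10⁵ PFU/mL leaves roughly three logs of range, ample for locating the midpoint.

The two normalized curves should therefore fall with dose and approximately overlap, with similar half-maximal concentrations, while absolute B titres remain about tenfold lower. Brequinar should give its own overlapping pair, probably at higher concentrations. Any B samples without plaques should be reported as below detection, and if 0.05 μM MEDS433 already inhibits by about half or more, lower doses will be needed to define the top of both curves.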